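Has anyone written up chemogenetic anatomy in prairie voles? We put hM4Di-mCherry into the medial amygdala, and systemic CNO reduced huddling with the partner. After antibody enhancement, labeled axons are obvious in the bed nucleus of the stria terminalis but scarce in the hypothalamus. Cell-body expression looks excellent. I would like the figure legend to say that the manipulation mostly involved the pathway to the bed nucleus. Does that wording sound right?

That wording goes beyond your staining. Even with bright cell bodies and antibody enhancement, a receptor fusion can leave axons undetected, and CNO acting at the cell bodies can still reduce their output. How much is missed in voles needs checking. Express unfused mCherry under matched conditions, confirm that similar cells are labeled, and stain and image the targets identically. Treat any additional territory as potentially affected, and claim preferential targeting only if the maps agree. Until then, describe where receptor was detected and state that hypothalamic outputs may also have been inhibited.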